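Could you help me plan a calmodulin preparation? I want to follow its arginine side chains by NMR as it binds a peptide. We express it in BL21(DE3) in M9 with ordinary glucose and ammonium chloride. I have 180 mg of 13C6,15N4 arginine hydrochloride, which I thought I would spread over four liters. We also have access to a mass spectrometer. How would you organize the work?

I would grow much less culture. Your bottle holds about 150 mg of free arginine, so four liters would get under 40 mg/L. With ubiquitin in this strain and medium, incorporation is low at such doses and high, though incomplete, at 80–120 mg/L. That has not been established for calmodulin, and results differ between labs, so plan on the higher range and test it.

1. Set up 25 mL cultures in your M9 with 0, 40, 80 and 120 mg/L of free arginine. Multiply by 1.2 for your salt, giving 0, 48, 96 and 144 mg/L. Duplicates will use about 14 mg of the bottle.

2. Add the label at an OD600 of about 0.6. After 30 minutes, induce with 1 mM IPTG and express for three hours. This schedule works, though it has not been shown to beat others.

3. Digest the calmodulin and measure arginine-containing peptides by mass spectrometry against the zero-dose control. For a peptide with one arginine, the labeled form is about 10 Da heavier. Calculate the labeled fraction as heavy divided by heavy plus light. If you later use 15N ammonium, expect a smaller shift.

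4. Pick the lowest dose that labels well enough for your spectra. The curve tells you how much to add, but does not reveal what the cells do with it. If 120 mg/L is inadequate, try more label, split feeding or an arginine auxotroph.

5. Fit the volume to the label that remains. At 100 mg/L of free arginine, you can afford about 1.3 liters. You will get less protein, but shrinking the culture is the first economy to try. Adding spermidine or ornithine at an OD600 of 0.3 sometimes helps, by too uncertain a margin to replace the dose.

Budget for 1.3 liters at 100 mg/L, and grow it once the pilot confirms good labeling.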